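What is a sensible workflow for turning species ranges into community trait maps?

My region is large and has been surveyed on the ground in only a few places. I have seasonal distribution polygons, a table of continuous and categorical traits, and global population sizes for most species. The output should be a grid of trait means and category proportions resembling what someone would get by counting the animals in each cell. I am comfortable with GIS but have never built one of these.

The choice that matters most is the weighting, and your default should be the same weight for every species present. You could turn those population sizes into densities by dividing by range area, but such densities are poor guides to any particular place and can hand a cell to the wrong species. Meanwhile, local abundance is often nearly unrelated to traits, in which case omitting it costs little. The plain average usually matches ground counts at least as well.

1. Select the polygons for your season, cut out elevations beyond each species' limits, and overlay them on an equal-area grid. Retain species with no population figure.
2. Take logs of skewed traits, such as mass.
3. For a cell with S species, compute each mean as Σt/S, where t is the trait value. Compute proportions as species in the category divided by S. Don't merge full migrants, altitudinal migrants and nomads.
4. Within each surveyed site, relate log abundance to each trait by correlation or analysis of variance. A strong relationship warns that your map will underrepresent the traits of common species.
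5. Hold out widely separated sites. Their observed means are Σnt/Σn, with n the effort-corrected count. Regress mapped on observed values and give both R² and slope.
6. Try abundance weights if you wish, repeating the comparison on identical species sets. Keep them only for metrics they improve, which can happen with the share of nomads or vertebrate eaters.

Expect high values to come out too low and gradients to shrink by half or more. Functional richness may be passable, but functional divergence is generally unreliable. Getting species richness right proves little, because the right number of species can be the wrong list.

This advice rests mostly on North American winter birds at 20 km resolution, with imperfect counts that may favor equal weights, so do run step 5. Wherever you have good local abundances, use them.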